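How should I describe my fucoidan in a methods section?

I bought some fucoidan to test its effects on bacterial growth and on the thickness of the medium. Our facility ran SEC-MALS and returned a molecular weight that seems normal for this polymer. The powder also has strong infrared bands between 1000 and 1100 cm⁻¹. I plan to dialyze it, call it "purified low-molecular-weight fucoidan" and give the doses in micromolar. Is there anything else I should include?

You need evidence that your lot contains fucose and sulfate, and you should get it before dialyzing. A powder sold under this name can contain no detectable fucoidan yet give a normal-looking SEC-MALS result. Your infrared bands do not settle it either, since plain mannitol absorbs there. Mannitol or glucose could feed your bacteria while barely thickening the medium. That consequence is a prediction, which you can test with controls containing those compounds.

Work from the original bottle, and begin by reopening your spectrum. Sulfate should absorb around 1210–1260 cm⁻¹, and you should be worried if it does not. Absorption near 1620 cm⁻¹ suggests uronic acids.

Next, find out which sugars you have. Treat 10 mg with 2 M trifluoroacetic acid for two hours at 120 °C, dry it, redissolve it and filter it. Analyze it by anion-exchange chromatography with pulsed amperometric detection, calibrated with fucose, glucose, mannitol and uronic acids. Inject an unhydrolyzed portion too, to see what was already free. Fucose should be a major component, calculated per gram of powder, since percentages of detected sugars overlook everything else in the bottle. Mannuronic and guluronic acids point to alginate.

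Then get carbon and sulfur by combustion, or sulfur by plasma emission spectrometry if there is only a trace. Taking residues as six-carbon and all sulfur as bound sulfate, you have about 2.25 × (%S/%C) sulfates per sugar. No pass mark has been validated, so compare with a verified fucoidan and see whether all three methods agree. A service laboratory can do this work, and existing independent data for your exact lot would also suffice.

If fucose or sulfate is missing, replace the product, because dialysis cannot supply either. If other components dominate, describe it as a mixture. If it passes, you can interpret the size, though activity remains to be shown. Meanwhile, write "sold as fucoidan, identity unverified," state the lot, and give doses only in mg/mL.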